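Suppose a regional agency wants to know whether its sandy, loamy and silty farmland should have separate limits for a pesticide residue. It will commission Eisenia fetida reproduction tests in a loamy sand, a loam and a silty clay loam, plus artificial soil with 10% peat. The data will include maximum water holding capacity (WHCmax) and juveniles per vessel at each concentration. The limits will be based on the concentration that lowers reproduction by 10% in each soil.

Each limit derives from juvenile counts, and those come from worms living in both a particular soil and a particular water regime. To attribute differences to soil, we must hold water availability steady.

Begin with a pore. Capillary suction is inversely proportional to its radius, so wide pores drain easily and narrow ones stay full. WHCmax measures how much water a wet soil retains, but says little about how that water is divided among pore sizes. Drying each soil to 60% of WHCmax therefore reaches a different suction, which in fine soil can be an estimated tens of times higher than in artificial soil.

So we fix suction and solve for water content. Artificial soil at about 55% of WHCmax supplies the anchor, pF 1.6, or a suction head h of 40 cm.

Pack each sieved soil as it will be tested, and measure dry bulk density ρb and retention in triplicate from pF 0 to at least 2.5. Fit the van Genuchten relation:

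θ(h) = θr + (θs − θr) / [1 + (αh)^n]^(1 − 1/n)

Here θs and θr are saturated and residual volumetric water contents, and α and n describe the shape. Use a bimodal version if this fits badly.

A unit volume contains θρw of water, where ρw is water density, and ρb of solids. The mass ratio is thus w = θ(40)ρw/ρb. In natural soils this can be roughly 65–80% of WHCmax. For dry mass M, the water to add is wM minus existing water and dosing solution.

Dose natural soil while fairly dry, then wet vessels individually to limit compaction. Check worm-free vessels after two days and stay within 10% of w. Watch aeration in the loamy sand, which may be nearly saturated.

This argument concerns water and does not prove that worms breed better than at 60%. That remains unsettled, but pF 1.6 does give valid controls. Estimate each soil's EC10 at that suction and base the limits on those values.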